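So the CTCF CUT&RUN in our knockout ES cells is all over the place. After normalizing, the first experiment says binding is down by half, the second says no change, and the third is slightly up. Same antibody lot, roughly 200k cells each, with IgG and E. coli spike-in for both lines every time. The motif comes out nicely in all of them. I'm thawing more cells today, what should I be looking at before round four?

Look at the spike-in normalization first. A good motif every time suggests the CUT&RUN works, while small errors in cell number, bead loss or spike-in pipetting can easily produce a twofold swing.

Tabulate E. coli reads for every sample, aiming for roughly 1% and at least several thousand reads. Then compare the experiments without spike-in scaling, using the fraction of reads in one common peak set. If they now agree, scaling is the likely culprit. Count cells twice, add spike-in through one stop buffer master mix, and keep the pAG-MNase lot constant, since it carries E. coli DNA too.

If they still disagree, suspect the cells. Differentiation varies between cultures, and if the knockout is Ctcf itself, cells that escaped deletion will take over because it's essential. Give the thaw two or three passages, match confluence and any induction timing, and check genotype, CTCF protein and Oct4 at harvest. Also compare fragment sizes between runs, since shifts suggest uneven digestion, and standardize on 30 minutes in ice water.

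For round four, process three independent cultures per line side by side. If scaling stays noisy, mix in a fixed 5 to 10% of human cells before bead binding, provided your antibody recognizes both species, as that also controls for handling losses.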